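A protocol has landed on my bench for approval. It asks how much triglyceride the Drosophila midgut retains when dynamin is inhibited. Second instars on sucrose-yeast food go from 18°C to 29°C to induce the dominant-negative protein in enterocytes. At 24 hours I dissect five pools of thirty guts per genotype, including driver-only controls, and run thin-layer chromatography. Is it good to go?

The replication is fine, but every replicate comes from the same late moment. That works only if whatever builds up stays put. When material keeps moving in and out, an early surplus can drain away unrecorded. Anaplasma researchers count the compartments that the bacteria make inside cells, and get too few by the next day because some have already discharged their contents.

My compartments are lipid droplets. If they shrink before dissection, five pools will agree nicely on an underestimate, and I might report that dynamin has nothing to do with export.

And the dynamin phenotype is known to be fleeting: droplets are up by 3 hours, abundant at 6 and strongly reduced at 24. Uptake may fail after export does, though that hasn't been tested. I'm rewriting the harvest as 6 hours, with prewarmed food and staggered shifts to give each pool equal induction. Since diet could move the window, I'll first stain both genotypes with Nile red at 0, 3, 6, 9, 12 and 24 hours, and settle on the earliest time when loading resembles a lipophorin knockdown.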